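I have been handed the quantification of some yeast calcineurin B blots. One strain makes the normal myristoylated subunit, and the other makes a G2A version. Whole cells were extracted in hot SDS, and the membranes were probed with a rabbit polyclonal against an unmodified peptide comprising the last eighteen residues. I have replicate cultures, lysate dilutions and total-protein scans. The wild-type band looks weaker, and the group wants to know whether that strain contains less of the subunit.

Before I equate intensity with amount, is there a reason this antibody would favor the mutant? There could be if it had been raised against an unmodified peptide near the N-terminus. Such a serum can sometimes miss myristoylated protein on a denaturing blot, even if the peptide leaves out Gly2, possibly because the fatty acid hides a neighboring epitope.

This immunogen is the last eighteen residues, though. It lies at the opposite end of an unfolded chain and is identical in both strains. Myristate should have no bearing on binding, so ordinary densitometry is appropriate, and I do not need lipidated standards or another antibody.

I will use the dilutions to find the linear range, subtract local background, and divide each band by its lane's total-protein signal. Then I will calculate the wild-type to mutant ratio with a confidence interval, treating independent cultures as the replicates. If the difference holds up, I will report that the wild-type strain contains less calcineurin B.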